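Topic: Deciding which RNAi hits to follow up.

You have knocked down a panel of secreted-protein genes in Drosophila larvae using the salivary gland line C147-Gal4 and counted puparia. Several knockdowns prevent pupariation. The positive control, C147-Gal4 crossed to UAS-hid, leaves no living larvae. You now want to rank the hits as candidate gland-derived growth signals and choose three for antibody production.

Postpone the antibodies, because the positive control casts doubt on where the knockdowns act. Larvae without glands can pupariate on soft food. Complete lethality with hid, which is expected from C147, AB1, T155 and 34B, suggests that the driver also reaches vital tissues. Your hits could act there.

Retest with GawB-derived hsp70-Gal4, whose gland expression needs no heat shock.

1. Verify with UAS-nuclear-GFP that each instar shows only gland labelling.
2. Grow every cross at 25°C, staying under 30°C during handling to prevent general induction.
3. Provide newly made yeast paste, about half dry yeast and half water, and keep it wet.
4. Drive hid alongside the reporter. Require both missing glands and pupariation, with obvious glands in reporter-only animals.
5. Repeat the knockdowns under these conditions, and prioritise genes whose effects persist.

A lost effect could also reflect weaker knockdown, so check transcript levels in the glands. Off-target killing remains an inference, and passing the hid test does not exclude expression in nonessential tissues.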